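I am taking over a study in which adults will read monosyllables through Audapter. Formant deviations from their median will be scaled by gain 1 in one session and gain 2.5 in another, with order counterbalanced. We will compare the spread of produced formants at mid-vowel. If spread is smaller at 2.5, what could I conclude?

Practice could tighten vowels, but counterbalancing separates that from gain. I pause instead over describing a manipulation by its label, since something supposedly disabled may remain quite active. An "uncoupled" adrenergic receptor still signals substantially when overexpressed, probably because cells amplify what little it does.

The equivalent here would be gain 0, which on limited evidence leaves about half the measured deviation. Processing errors probably dominate once the intended deviation becomes tiny, so attenuating gains must be chosen from re-measured audio.

That trouble needs a signal that I am trying to shrink, and neither session shrinks anything. At 2.5, Audapter delivers close to the requested mid-vowel magnification. I will keep both settings and run the planned within-speaker comparison without an attenuation pilot. A reliable decrease would let me conclude that speakers tighten their vowels when heard deviations are enlarged about two and a half times.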